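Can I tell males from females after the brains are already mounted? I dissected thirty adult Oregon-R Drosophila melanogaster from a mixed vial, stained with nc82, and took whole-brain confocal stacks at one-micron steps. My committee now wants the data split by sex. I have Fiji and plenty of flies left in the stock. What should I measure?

Most people measure the DA1 glomerulus and assume the rest of the brain is alike in both sexes, which skips the clearest differences and produces needless wrong calls. Those differences sit in the protocerebrum and ignore textbook compartment borders. It took registration to map them, but scrolling through raw stacks in Fiji is enough to see them.

Prepare known males and females from your stock, allowing two to three days at 4°C in primary antibody and the same in secondary. Put their stacks side by side at the same anatomical depth.

Go straight to the ring (around the mushroom body peduncle), the arch (across the dorsal protocerebrum, above the central complex) and the lateral junction (where the two meet). Each is noticeably fuller in males, and they carry a stronger signal than the glomeruli. The pars intercerebralis region at the dorsal midline is enlarged too. Use DA1 only as backup.

Once trained, you should get practically every intact, evenly stained brain right. That performance comes from just one group, so have a friend hide the labels on fresh brains of known sex and check your score before doing your thirty.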